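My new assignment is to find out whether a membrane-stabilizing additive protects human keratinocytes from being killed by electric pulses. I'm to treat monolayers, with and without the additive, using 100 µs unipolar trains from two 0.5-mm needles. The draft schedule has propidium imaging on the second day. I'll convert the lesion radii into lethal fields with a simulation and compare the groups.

A smaller lesion will look like protection, so I need to know what else could make one smaller. In mouse colon carcinoma monolayers, the stained patch is biggest at 2–4 hours and sometimes dwindles by the next day. Keratinocytes might do likewise. Whether neighbors move into vacated space or stained cells reseal is unsettled, and resealing would mean that early images exaggerate killing.

In that carcinoma system, pulses this long also set a thin cathode bubbling. I should expect gas here too, and my simulation has none.

I'll use hollow stainless electrodes, 1.2 mm for the cathode and 0.5 mm for the anode, with centers 2.2 mm apart. After staining at three hours with 75 µM propidium, I'll measure sideways from the anode center and scale that geometry's 1 V field by my voltage.

Experience differs from lab to lab, so I'll inspect for bubbles and add 24-hour wells to both groups. Growing lesions would move my endpoint later. Otherwise, I'll compare three-hour thresholds, backed by a separate viability test.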